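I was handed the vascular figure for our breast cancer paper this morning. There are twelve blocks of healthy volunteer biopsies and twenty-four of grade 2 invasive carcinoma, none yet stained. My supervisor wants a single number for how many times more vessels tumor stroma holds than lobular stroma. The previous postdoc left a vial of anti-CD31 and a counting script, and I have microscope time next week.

A quick run of that script could overstate the ratio by shrinking its denominator. Most healthy lobular capillaries may stain for CD36 yet show no CD31 or von Willebrand factor, while cancer vessels usually show CD31 and little CD36. I need both antibodies on each section, and the script must accept either signal, once per vessel.

That makes specificity my next concern. I will remove adipocytes by shape, fold pericytes into their vessels, and use vimentin to help exclude plasma cells. I will trust CD36-only profiles after a pilot shows laminin sheaths, red cells in single file and connections to CD31-positive vessels.

I will pick fields by anatomy, keep interlobular stroma separate, and divide each combined count by its compartment's area. The figure should also show the three marker classes.

Other labs' results are mixed, so I must see whether this holds here. After titrating CD31 on lobular capillaries and thresholding against no-primary controls, I will calculate each group's CD36-only fraction at several cutoffs.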